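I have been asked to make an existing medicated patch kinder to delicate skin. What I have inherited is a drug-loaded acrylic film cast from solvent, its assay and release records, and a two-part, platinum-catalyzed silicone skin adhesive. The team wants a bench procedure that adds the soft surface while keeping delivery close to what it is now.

My instinct is to cure the silicone alone and laminate it, sparing the drug some heat and the catalyst any inhibitors. But a gel designed to release from skin can also release from acrylic, leaving it behind on the wearer. I will cure it on the matrix, where the liquid probably anchors by wetting before it sets.

That makes incomplete cure my main concern. I need an even film with less than 1% solvent remaining, and enough silicone, around 15–20 mg/cm². At 10 I would be on the edge of failure.

I will fix the cooled film flat, combine equal parts of silicone, degas, and knife-coat within half an hour. Ten minutes at 100 °C is my starting cure, with the liner added afterward. Coated disc mass minus uncoated disc mass, divided by area, will give my coat weight.

These settings have a narrow evidence base, so I will peel samples to look for transfer and repeat the content and release assays. If the drug evaporates, degrades with heat or poisons platinum, it needs its own trials first.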